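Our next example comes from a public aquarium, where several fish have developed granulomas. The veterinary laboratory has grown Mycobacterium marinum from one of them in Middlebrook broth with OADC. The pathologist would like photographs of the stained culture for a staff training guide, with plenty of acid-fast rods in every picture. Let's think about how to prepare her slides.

Her adhesive is already in the tube, because OADC contains albumin. With heat alone, though, it grips badly, and much of the smear leaves with the rinse. UV-C is what makes it stick. So she dries a thin smear, fixes it for two hours at 65°C, and then irradiates the exposed surface before staining. A crosslinker at roughly 3.5 mW/cm² takes ten minutes, while a closed cabinet's germicidal lamp needs four hours or longer. Lamps differ and UV can weaken the staining, so she should check her isolate against a shielded slide.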